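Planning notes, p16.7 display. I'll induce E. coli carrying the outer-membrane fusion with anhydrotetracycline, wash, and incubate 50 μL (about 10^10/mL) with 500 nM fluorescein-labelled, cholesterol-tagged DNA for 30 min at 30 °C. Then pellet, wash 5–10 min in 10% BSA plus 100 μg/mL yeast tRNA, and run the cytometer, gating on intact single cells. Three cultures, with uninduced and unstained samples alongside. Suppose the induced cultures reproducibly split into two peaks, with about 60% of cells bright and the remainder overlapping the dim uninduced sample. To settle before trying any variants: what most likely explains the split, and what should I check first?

I'll start with whether the probe could run out. I have about 5 × 10^8 cells and 25 pmol of DNA, or roughly 30,000 molecules per cell. Display might reach roughly 10,000 to 100,000 copies, so depletion is possible. However, equivalent cells sharing one solution would all become dimmer together. Fast capture during poor mixing could favour some, but I'd expect a variable smear rather than a reproducible 40% at background.

The wash could also outlast binding. A weak DNA complex may dissociate in seconds, against 5–10 minutes in roughly 4 μM tRNA and 1.5 mM albumin, which can take up the cholesterol tag. The surviving signal may therefore be DNA captured by p16.7 and then anchored by cholesterol. Again, equivalent cells would lose it alike, so two peaks require two kinds of cell.

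Could induction instead make some outer membranes receptive to cholesterol regardless of DNA binding? Dim uninduced cells show that ordinary envelopes retain little, but scatter gating would not exclude subtle damage. It would have to affect most of the culture to explain the bright peak, so I rank it second, while keeping a control for it.

My likeliest explanation is that about 60% of cells display functional p16.7 and the rest display little or none, through uneven expression or export, or because non-producers outgrow burdened producers. A 10% minority needs only about two and a half extra doublings to reach 40%. I'd first co-stain intact cells with an antibody against p16.7 or an exposed tag, adding a viability dye and an induced carrier-only control. If the dim cells lack surface protein, I'd check plasmid retention and adjust inducer dose and induction time. If both peaks display equally, or the carrier alone turns bright, I'd investigate envelope condition and titrate probe per cell before comparing variants.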